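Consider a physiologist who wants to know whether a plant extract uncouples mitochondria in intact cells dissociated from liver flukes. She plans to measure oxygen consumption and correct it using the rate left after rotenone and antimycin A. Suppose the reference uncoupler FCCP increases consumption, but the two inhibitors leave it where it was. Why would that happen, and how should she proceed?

Respiring mitochondria can escape these inhibitors, so the remainder need not be non-mitochondrial. This is thinly documented in intact larval cells of one tapeworm strain and unestablished in flukes. Poor entry, alternative electron routes and technical failure are possible explanations, none proven. She should record FCCP-stimulated cells for an hour with vehicle, usual and tenfold doses, alongside mammalian controls. If neither cell type responds, she should replace stocks and check injection. A lower plateau that FCCP cannot raise permits subtraction. If only mammalian cells respond, she should compare the extract's rise over pre-injection consumption with vehicle and confirm depolarization with TMRE.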